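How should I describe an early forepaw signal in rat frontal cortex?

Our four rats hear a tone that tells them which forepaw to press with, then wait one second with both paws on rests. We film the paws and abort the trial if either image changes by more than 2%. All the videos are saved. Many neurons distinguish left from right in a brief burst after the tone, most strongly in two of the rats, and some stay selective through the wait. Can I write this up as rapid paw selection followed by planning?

First try to predict the instructed paw from the videos of accepted trials, one rat at a time. Your threshold caps the size of a movement, but a smaller twitch can still follow the instruction. Its motor command or sensory feedback could produce your burst.

1. Extract continuous luminance and centroid traces for each paw. Reference them to frames before the tone, since a later reference can hide an early twitch.
2. Run cross-validated linear discriminant analysis on these traces across the tone and the wait. Compare accuracy with that from repeatedly shuffled labels.
3. Decode any other instructions too, to learn how far the problem extends.
4. Plot each paw separately, since only one may move, and compare its timing with that rat's burst.

The deciding question is whether the burst appears in rats whose motion is uninformative. Rest your selection and planning claims on those rats, and call the tuning in the others possibly movement-related. Even chance decoding leaves isometric pressing open, which requires electromyography.

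If the rats disagree, you can also extract what they share.

1. For each area, fit demixed principal component analysis, which splits activity by task factor, to each rat and to the pooled neurons. Cross-validate the regularization and take enough components to cover most variance, say 30.
2. Concatenate each component's time courses across conditions. Keep pooled components with an absolute correlation of at least 0.6 with some component in every rat, and try nearby cutoffs.
3. Rebuild each rat's activity as FDX, where X holds its centered rates and D and F are the retained decoder and encoder weights for its neurons. Retest tuning.
4. Report the discarded components, their variance and which rats drove them.

This filter removes real individual differences and keeps shared artifacts, so the resulting agreement is partly built in. A match between twitches and bursts is also only correlational.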